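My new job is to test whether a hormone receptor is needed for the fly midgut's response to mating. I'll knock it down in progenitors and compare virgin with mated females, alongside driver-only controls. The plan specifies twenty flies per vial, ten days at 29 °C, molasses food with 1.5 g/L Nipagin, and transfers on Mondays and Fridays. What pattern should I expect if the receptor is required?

Each genotype's answer will be a ratio, and I'm assuming that its numerator and denominator come from the same environment. But occupants modify where they live. If a treatment also removes a source of stress from the enclosure, the untreated animals are left bearing that stress alone. When stress and treatment drive the same readout, the treatment looks weaker than it is.

Mating supplies my vials with larvae, which probably keep microbes down by turning over the food. The virgins have no such help, and gut stem cells respond to microbial stress by dividing. Ideally I'd see a mated/virgin ratio well above one in the controls and near one in the knockdown. With stressed virgins, both ratios could sit near one. I'd find no difference in response between genotypes, and might drop a receptor that really matters.

So I need to know whether our virgin vials grow slime, which can happen at 1.5 g/L Nipagin and can mask the mating response. While the crosses develop, I'll hold spare virgins under the planned conditions and examine the food daily. If it becomes glossy or sticky, all four groups go onto 3 g/L, with equal solvent and transfers every other day. Nobody has given me a controlled basis for that dose, so I'll verify clean surfaces, survival and egg laying. Before interpreting any ratio, I'll check that the driver-only virgins have few mitoses in absolute terms.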